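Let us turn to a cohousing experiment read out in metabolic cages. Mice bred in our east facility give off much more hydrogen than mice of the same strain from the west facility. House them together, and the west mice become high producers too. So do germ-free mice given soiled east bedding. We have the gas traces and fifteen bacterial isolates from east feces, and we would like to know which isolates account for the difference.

Most people would give each isolate to west or germ-free mice, since both responded before. The flaw is that cagemates and bedding pass along many organisms together. A hydrogen producer might depend on a neighbor to break down fiber for it. Send it alone into a gut without that neighbor, and you may wrongly cross it off.

So use east mice, where the neighbors live. Find an antibiotic that eliminates the excess hydrogen, sequence to confirm that it depletes your candidates but spares other residents, and make sure output stays low after withdrawal. Then, with the drug stopped, give each group one isolate daily for eight days and record the gas.

You need two saline controls, both east mice: untreated and antibiotic-only. Divide each isolate's rise above the antibiotic-only group by the gap between those controls. That is the fraction restored.

This design has little testing across traits, so check that pooled isolates bring the hydrogen back. Save west and germ-free mice for asking afterward whether a hit works outside its home community.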